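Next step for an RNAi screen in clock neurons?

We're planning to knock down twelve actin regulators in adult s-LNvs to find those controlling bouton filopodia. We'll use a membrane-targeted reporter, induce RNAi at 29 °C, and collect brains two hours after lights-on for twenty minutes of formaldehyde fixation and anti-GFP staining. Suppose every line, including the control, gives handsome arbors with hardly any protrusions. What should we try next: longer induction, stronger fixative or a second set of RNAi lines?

Best answer. If even the control has almost nothing to count, look at the handling that all samples share. Preserving a specimen is selective: thick parts can keep their form while the thinnest are lost, probably because so fine a sleeve of membrane is poorly stabilised. The surviving bulk then makes the preparation look trustworthy.

In your screen the shared step is fixation, and the handsome arbors are that surviving bulk. A knockdown that abolishes filopodia would resemble a control stripped of them during processing. You could discard real hits, and new RNAi lines would meet the same problem.

Adult s-LNv boutons bear numerous filopodia that disappear when the brain is fixed, and you shouldn't assume that stronger fixative will save them. Switch to native fluorescence in freshly dissected brains, starting with your control. Place each brain in saline on poly-lysine-coated glass, posterior side towards the objective, with spacers under any coverslip. Use a water-immersion lens and low laser power, and aim to finish within about 15 minutes of dissection.

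Then spread the screen over several days, alternating lines and controls at the same circadian time. Give the controls the same reporter dose and the same period at 29 °C, because membrane reporters and temperature may themselves alter remodelling.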